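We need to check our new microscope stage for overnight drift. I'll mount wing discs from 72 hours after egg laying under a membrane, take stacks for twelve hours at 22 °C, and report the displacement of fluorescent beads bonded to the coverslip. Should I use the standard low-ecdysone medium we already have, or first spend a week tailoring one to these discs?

Your setup resembles one that does mislead people, with immature tissue kept for hours in conditions meant for a later stage. Without the animal to dispose of inhibitors, growth may fade. In young discs this probably involves adenosine, which is why a growth study should try adenosine deaminase at 8.3 ng/ml before ascribing a plateau to lack of insulin or to the tissue itself.

To mislead you, however, the slowdown must reach the quantity you report. Your discs may well stall, but beads bonded to glass move with the stage whether nearby cells divide or not. Use the standard medium, with no added enzyme, and save the week. Run the full twelve hours and plot bead displacement in all three axes.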